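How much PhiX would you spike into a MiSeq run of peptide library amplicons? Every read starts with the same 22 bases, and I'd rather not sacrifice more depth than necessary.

I'd use 15% PhiX for the first run, then drop toward 10% once you've seen good quality with this library. Illumina's minimum for low-diversity MiSeq libraries is about 5%, but that leaves little margin for quantification error, and your constant bases span the early cycles used for cluster identification and most of those used for filtering.

Cluster density matters just as much. Aim for roughly 600 to 800 K/mm² with v2 chemistry or 800 to 1,000 with v3, quantify the library by qPCR, and use freshly denatured PhiX. Afterward, compare the percentage aligned to PhiX with what you intended. If it's much lower, the library was probably more concentrated than you thought. If quality or the pass-filter rate is poor, load less and go up to 25%.

If you haven't made the amplicons yet, use a mix of primers with zero to seven extra bases between the sequencing primer site and the constant region. This puts the reads out of phase, so 5% PhiX is usually enough. Stagger both ends for paired reads, and extract inserts by their flanking sequence, since their position will vary.

Alternatively, a colleague's diverse library with compatible indexes can replace most of the PhiX, so those reads are useful to someone.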